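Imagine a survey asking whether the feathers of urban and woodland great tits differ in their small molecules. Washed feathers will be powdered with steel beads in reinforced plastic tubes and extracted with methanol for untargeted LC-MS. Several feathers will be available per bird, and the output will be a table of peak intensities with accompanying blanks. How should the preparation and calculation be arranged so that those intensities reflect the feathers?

Move the dry feather powder to a clean tube, weigh it, and only then add solvent. In hair, extraction in the milling tube is known to increase contamination. That has not been established for feathers, but the transfer is cheap enough to adopt here too.

To see why it matters, write a feature's intensity approximately as

I = kcm + B,

where k is the overall response, c is the metabolite content per milligram, m is the mass extracted, and B is overlapping background. A blank measures B. If we retain features with I ≥ 3B, a real metabolite survives only when

kcm ≥ 2B.

Staying in the milling tube maximizes m, but any rise in B raises this threshold in proportion. Doubling the background doubles the signal a metabolite needs to survive. Transferring gives up some powder in order to leave the tube and beads behind.

That loss varies among samples. For the same feature in two birds, a difference in I could therefore reflect m alone. Dividing by the transferred mass gives

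I/m = kc + B/m,

which tracks content when the background is small. We thus need both a low B and a measured m, and the procedure follows.

1. Rinse the tubes three times with 1 mL of methanol, wash the beads three times each with water and isopropanol, and dry both.
2. Vacuum-dry the washed feathers to constant mass so that m excludes water.
3. Cut them to about 1 cm and mill dry, starting from the hair setting of three beads for 30 seconds.
4. Transfer the powder alone to a clean, tared tube, without scraping or rinsing, and record m.
5. Sonicate on ice in 1 mL of methanol for one hour. Centrifuge, dry the supernatant, and redissolve in 100 µL of 1:1 acetonitrile and water.
6. Measure B in blanks taken through milling, mock transfer and extraction.
7. Discard features below 3B, and compare the habitats using I/m.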